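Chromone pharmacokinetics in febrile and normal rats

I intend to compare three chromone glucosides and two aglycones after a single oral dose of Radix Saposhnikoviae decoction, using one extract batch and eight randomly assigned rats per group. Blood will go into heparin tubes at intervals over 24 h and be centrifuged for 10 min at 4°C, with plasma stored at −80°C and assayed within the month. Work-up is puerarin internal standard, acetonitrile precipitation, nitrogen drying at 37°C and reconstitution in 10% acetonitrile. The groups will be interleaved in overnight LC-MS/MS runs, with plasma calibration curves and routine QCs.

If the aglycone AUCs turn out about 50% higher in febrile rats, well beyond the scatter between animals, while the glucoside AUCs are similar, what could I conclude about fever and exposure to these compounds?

Your comparison depends on handling errors being similar in both groups, so I would first consider breakdown during storage, thawing or the overnight queue. Study samples spend longer frozen than fresh calibrators do, and any loss there would lower the reported concentrations. An equal fractional loss would cancel in the group ratio, however. To create a 50% difference, the normal samples would have to lose about a third of their aglycones while the febrile samples lost none. These chromones are fairly robust, and a month at −80°C followed by mild drying is unlikely to do that. Precipitation removes most enzymes before the queue, and interleaving spreads any remaining drift across both groups.

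An error that might not cancel is conversion of glucosides to aglycones in the tube, if febrile plasma were more active. Similar glucoside AUCs don't wholly exclude this, since that depends on the relative concentrations. But these are glycosides, which rat plasma's abundant esterases do not cleave, and plasma has little relevant glucosidase activity, especially when kept cold. Conversion in the gut is far more plausible.

Febrile plasma could also affect ionisation differently from the calibration plasma. An effect on puerarin would move all five compounds together, so the artefact would need to be large, consistent and confined to both aglycones at their separate retention times. That is possible, but much less likely than a real difference.

You could conclude that fever, in this model, raises total plasma exposure to the two aglycones by about 50% over the sampled 24 hours, with no evident change for the three glucosides. The AUCs would not tell you whether this comes from more deglycosylation in the animal, better absorption or slower clearance.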